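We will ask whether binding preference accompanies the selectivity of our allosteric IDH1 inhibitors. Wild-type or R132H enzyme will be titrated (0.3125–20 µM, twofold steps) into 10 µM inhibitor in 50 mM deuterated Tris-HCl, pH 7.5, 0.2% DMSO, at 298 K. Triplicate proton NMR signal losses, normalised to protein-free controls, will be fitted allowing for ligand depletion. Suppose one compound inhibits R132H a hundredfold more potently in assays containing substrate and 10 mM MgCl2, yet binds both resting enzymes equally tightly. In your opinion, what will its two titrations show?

Let's start with what makes the signal fall. Free inhibitor tumbles quickly and gives sharp lines, whereas inhibitor bound to a dimer of roughly 95 kDa gives lines too broad to contribute much. As we add protein, the lost signal therefore tracks the bound fraction. Our tubes contain neither substrate nor added magnesium, so we are measuring binding to the resting enzymes, whose affinities we have supposed equal.

We might worry that omitting magnesium distorts the comparison, since these inhibitors interfere with metal binding. That would matter if they needed the metal in order to bind, but they favour an inactive conformation and compete with formation of the metal–substrate complex. Magnesium and substrate can thus protect wild type much more effectively than R132H, which forms that complex more weakly. This can produce a hundredfold potency gap in the assay, while leaving our resting-state measurement perfectly valid.

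We should also consider ligand depletion. With 10 µM inhibitor, dissociation constants well below roughly 1 µM all give nearly the same stoichiometric titration. That could conceal a real preference in another compound, but it cannot create one here. For very tight binding, we would report an upper limit on each Kd.

Finally, different exchange rates could broaden the free signal unequally despite equal affinities. With nearly identical proteins, the same allosteric pocket and tight binding, we expect this to be minor, and far short of mimicking a hundredfold preference.

So we should see two essentially superimposable curves, with signal falling as protein rises and a fitted Kd ratio near one, where the constants are resolvable. If binding is tight, both will fall almost linearly and level off when binding sites reach about 10 µM. The compound's selectivity will not appear in these titrations, because it arises under turnover conditions. Repeating them with magnesium and substrate would test that explanation.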